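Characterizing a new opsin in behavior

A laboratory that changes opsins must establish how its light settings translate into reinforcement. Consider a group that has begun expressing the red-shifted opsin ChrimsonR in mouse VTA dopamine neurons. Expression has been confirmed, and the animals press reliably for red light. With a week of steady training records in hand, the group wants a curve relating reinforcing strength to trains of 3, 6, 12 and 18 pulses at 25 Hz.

The customary design re-arms the lever immediately, which can flatten the curve because even modest trains sustain maximal pressing speed. A lockout of about 1 s from train offset asks a more revealing question: can this train carry responding across a pause?

Calibrate the pause locally, since evidence is sparse and varies among laboratories. Three seconds can depress mouse responding for all trains, although rats can learn to bridge 20 s.

Remove cues and assign one train to each session. Run lockouts of 0, 1, 3, 10 and 0 s for ten minutes apiece, using the last to assess fatigue. Record unrewarded presses during stimulation and lockout separately, so that pressing during long trains is not mistaken for persistence. Using square-root counts from the closing five minutes, test the repeated-measures interaction between pulse number and lockout. Uniformly high rates call for a longer pause, and uniformly low rates for a shorter one.

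Ratio schedules also merit piloting. Fifteen presses per train can collapse mouse responding, but 5–10 can separate frequencies in rats. Whether they separate durations needs checking.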